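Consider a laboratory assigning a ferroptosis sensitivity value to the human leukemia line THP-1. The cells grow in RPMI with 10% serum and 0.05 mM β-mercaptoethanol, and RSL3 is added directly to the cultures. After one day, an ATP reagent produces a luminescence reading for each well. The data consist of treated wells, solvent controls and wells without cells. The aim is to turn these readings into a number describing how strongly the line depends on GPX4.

Repeat the titration with and without β-mercaptoethanol (BME), and take the sensitivity value from the curve without it. The reason follows from what produces the signal.

A well reads approximately S = B + kNf, where B is background, k is light per cell, N is the live cell count under vehicle, and f is relative survival. Vehicle wells read V = B + kN. Therefore, percent viability is 100f = 100 × (S − B) / (V − B).

This removes background and scale, but any protection from the medium remains inside f. BME can provide such protection, although RSL3 inhibits GPX4 downstream of cysteine supply. If it raises the required dose by a factor P, the observed midpoint is P × E, where E is the EC50 without BME. One curve cannot separate a large P from a large E, so protected cells look like resistant ones. Two curves separate them.

1. Wash one culture and divide it between media that differ only in BME, matching density and checking for other antioxidants. Make drug dilutions in the corresponding medium. Simply adding an equal volume of BME-free solution would leave 0.025 mM.
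2. Verify that solvent controls tolerate the omission.
3. Expose both arms for 24 hours to twofold RSL3 dilutions spanning 2 µM to less than 1 nM.
4. Compute f using each medium's own B and V, and fit both curves.
5. Calculate P = EC50 with BME / E. If the BME curve never reaches half viability, report P > highest dose / E.
6. Establish that the death is ferroptotic using 1 µM ferrostatin-1 rescue and BODIPY-C11 oxidation in GFP-free cells.

The ratio does not reveal whether BME scavenges radicals or inactivates the drug. Support for the effect is also thin and varies between laboratories, so measure P in your own line, where it may be close to one.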